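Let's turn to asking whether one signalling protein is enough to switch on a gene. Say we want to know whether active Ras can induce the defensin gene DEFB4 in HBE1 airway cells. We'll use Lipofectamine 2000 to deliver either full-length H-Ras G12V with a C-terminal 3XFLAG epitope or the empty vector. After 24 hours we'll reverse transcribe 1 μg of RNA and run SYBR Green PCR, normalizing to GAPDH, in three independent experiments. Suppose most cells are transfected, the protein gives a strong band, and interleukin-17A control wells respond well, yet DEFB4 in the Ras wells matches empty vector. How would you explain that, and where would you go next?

The signal can be followed from plasmid to PCR product. The DNA enters most cells and is translated, as the strong band shows. At the far end, the interleukin-17A response shows that DEFB4 is inducible and that its RNA survives extraction, reverse transcription and amplification. What remains unverified is whether the Ras protein reaches the place where it signals.

H-Ras is made as a soluble protein ending in CVLS, a CAAX motif. Farnesyltransferase recognizes this motif only at the extreme C-terminus. The cysteine is farnesylated, the last three residues are removed, and the new end is methylated. Nearby cysteines are then palmitoylated, allowing delivery to the plasma membrane. Appending 3XFLAG makes the motif internal and blocks this sequence at its first step. The G12V protein can still hold GTP, but it stays in the cytosol, where it cannot activate Raf productively. This should be a near-complete loss of function, and a whole-cell blot would not reveal it. Indeed, normal processing would remove anything beyond that cysteine, so a FLAG-positive band represents unprocessed protein.

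A transient response missed at 24 hours is also conceivable, but is much less likely, since continuously expressed active Ras should give sustained signalling.

The likeliest explanation is therefore that the tag has disabled Ras, and the result says nothing about whether active Ras is sufficient to induce DEFB4. The next step is to repeat the experiment with untagged or N-terminally tagged H-Ras G12V ending in its native CVLS, alongside the original construct and empty vector. Membrane localization and increased phospho-ERK under low growth factor conditions should be confirmed, since a Ras-GTP pull-down could be positive even for the mislocalized protein. If DEFB4 stays flat over roughly 12 to 48 hours despite verified signalling, Ras alone is probably insufficient in these cells, and cooperation with interleukin-17A becomes the next question.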